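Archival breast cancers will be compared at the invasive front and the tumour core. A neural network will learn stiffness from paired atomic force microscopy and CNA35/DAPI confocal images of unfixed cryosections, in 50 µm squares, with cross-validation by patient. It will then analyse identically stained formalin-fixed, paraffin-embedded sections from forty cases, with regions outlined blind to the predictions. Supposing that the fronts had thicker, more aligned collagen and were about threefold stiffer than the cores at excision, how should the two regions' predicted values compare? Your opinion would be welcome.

The network infers stiffness from the appearance of collagen and nuclei, so the physical hardening caused by formalin is not itself an input. Could cross-linking alter that appearance enough to mislead it? It would have to erase or reverse the regional differences in fibre thickness and alignment. Cross-links form at the molecular scale and largely hold this architecture in place, while processing causes modest shrinkage that both regions of a section share.

The fronts should therefore receive clearly higher predicted stiffness than the cores in most cases. The ratio should be in the region of threefold, perhaps somewhat less because regression models tend to pull extreme values towards the mean.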